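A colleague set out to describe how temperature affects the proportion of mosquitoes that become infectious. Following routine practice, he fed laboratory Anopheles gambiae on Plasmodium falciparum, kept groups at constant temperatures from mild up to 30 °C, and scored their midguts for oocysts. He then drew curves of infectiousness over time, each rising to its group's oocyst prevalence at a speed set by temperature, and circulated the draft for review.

The hottest curves level off too high. They assume that every mosquito with oocysts eventually carries gland sporozoites, which is nearly true in mild conditions but fails sharply above 28 °C. At 30 °C, expect an overestimate of roughly sevenfold, although that size is uncertain. Adjusting development speed cannot repair a wrong ceiling. Set each ceiling to oocyst prevalence times a temperature-specific probability of conversion to gland infection. To estimate that probability, repeat the feed, follow gland prevalence until it stabilizes, and divide by the same group's oocyst prevalence.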